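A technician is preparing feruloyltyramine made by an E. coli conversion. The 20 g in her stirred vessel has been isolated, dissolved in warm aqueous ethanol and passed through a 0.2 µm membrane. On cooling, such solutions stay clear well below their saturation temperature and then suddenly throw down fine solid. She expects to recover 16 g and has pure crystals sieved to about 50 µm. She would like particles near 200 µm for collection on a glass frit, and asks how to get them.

Seeding can worsen filtration when this product precipitates in a live, fed culture, although the evidence is slight. Here it has already been isolated and redissolved in a cell-free solvent. This is an ordinary cooling crystallization, so she should seed as usual.

The fines arise because supersaturation builds until many nuclei form at once. Seeds let that excess deposit on a fixed number of particles instead. For N particles of size L, density ρ and shape factor k, the mass is M = NρkL³. If no particles form, break or merge, N stays constant, so the ratio of seed mass to final mass is (seed size/final size)³.

Her ratio is (50/200)³ = 1/64. With 16 g depositing from solution, the seed mass m satisfies m/(16 + m) = 1/64, giving about 0.25 g.

She should cool to just below saturation, add that amount, and confirm that it does not dissolve. After holding with gentle stirring, she can cool slowly, filter, wash with cold solvent and dry. Microscopy will show whether fresh fines have formed.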